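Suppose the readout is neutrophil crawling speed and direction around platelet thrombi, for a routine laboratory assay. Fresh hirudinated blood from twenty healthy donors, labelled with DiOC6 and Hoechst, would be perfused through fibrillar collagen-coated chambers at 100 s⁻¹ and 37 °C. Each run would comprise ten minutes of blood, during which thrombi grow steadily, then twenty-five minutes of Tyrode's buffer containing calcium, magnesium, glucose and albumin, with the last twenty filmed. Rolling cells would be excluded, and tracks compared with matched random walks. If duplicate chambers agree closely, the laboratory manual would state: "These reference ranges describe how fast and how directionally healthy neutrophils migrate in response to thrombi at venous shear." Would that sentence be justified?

Several features support the measurement. Hirudin preserves divalent cations, and the buffer supplies the calcium and magnesium needed for integrin-dependent crawling. The shear is venous, rolling cells are excluded, and matched random walks give a benchmark for directionality. Twenty donors would yield only provisional reference limits, but that affects their precision rather than their meaning.

The harder question is whether the filmed cells are experiencing the stimulus the sentence names. Thrombi grow during blood perfusion, whereas filming runs from five to twenty-five minutes after the blood is replaced. Buffer ends the supply of newly activating platelets, whose granule release is largely over within minutes, and it removes plasma. A small chemokine diffusing at about 100 µm²/s crosses 20 µm in seconds, after which flow carries it away. Soluble gradients built during growth should therefore fade well before filming unless they are continually replenished.

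The remaining platelets may still release some mediators, and bound chemokines, P-selectin and fibrinogen can sustain crawling. The neutrophils may consequently move well and even nonrandomly. However, nothing here establishes that their speed and direction match those around a growing thrombus in blood, and both could drift during the recording. Departure from a random walk could also reflect flow or the shape of the adhesive surface. Close duplicates cannot settle this, because both chambers undergo the same washout.

The sentence would therefore not be justified as written, although the protocol could still serve as a standardized routine assay. I would keep the protocol and have the manual state: "These provisional ranges, from twenty healthy donors, describe neutrophil crawling speed and direction around preformed platelet thrombi during plasma-free buffer perfusion at 100 s⁻¹, five to twenty-five minutes after blood perfusion ends."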